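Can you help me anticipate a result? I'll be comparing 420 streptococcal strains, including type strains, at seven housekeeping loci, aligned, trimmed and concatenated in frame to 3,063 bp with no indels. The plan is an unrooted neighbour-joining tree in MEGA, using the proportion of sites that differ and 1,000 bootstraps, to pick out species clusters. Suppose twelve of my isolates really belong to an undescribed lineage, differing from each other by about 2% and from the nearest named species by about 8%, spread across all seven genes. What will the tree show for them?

You are using uncorrected distances, which miss repeated substitutions at the same site, so the first question is whether that could blur the grouping. At these divergences the effect is small. A Jukes–Cantor correction turns 2% into about 2.03% and 8% into about 8.5%. Allowing for changes being concentrated at third codon positions would raise the larger figure somewhat more, but that only widens the gap you want to detect.

Your twelve isolates differ from each other at roughly 60 sites and from the nearest named species at roughly 245. With a fourfold separation, supported across all seven genes, neighbour-joining and maximum likelihood should recover the same group. The choice of method could rearrange short branches within it or deep branches between species, but neither would affect its membership.

The tree should show all twelve as a distinct, compact cluster, with bootstrap support at or near 100%. Their tips will lie roughly 0.01 differences per site from the cluster's centre, and a considerably longer branch will join them to the rest of the tree. The path from one of them to a member of the nearest named species will total about 0.08. Because the signal is spread across the loci, most or all of the single-gene trees should also group them together.

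The cluster will contain no type strain, so you will recognise it as an unassigned lineage and a good candidate for a new species.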